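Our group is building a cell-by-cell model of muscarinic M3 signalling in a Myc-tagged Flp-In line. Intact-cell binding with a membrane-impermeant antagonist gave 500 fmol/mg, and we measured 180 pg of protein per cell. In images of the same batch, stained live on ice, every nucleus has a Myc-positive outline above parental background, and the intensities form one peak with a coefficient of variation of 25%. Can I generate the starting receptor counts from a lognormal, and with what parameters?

Yes, a single lognormal is reasonable here. It becomes risky when the only grounds for uniformity are a shared integration site and survival in antibiotic. With some receptors, such pools contain everything from undetectable to very high expressers, so you would compare broad mixtures with the narrow case until you had single-cell data.

Your images supply those data. Counting by nuclei would have revealed negative cells, and you found one tight positive peak. The cold live stain also reports surface receptor, which is the compartment your radioligand reaches. There is no reason to add a negative population.

Convert the binding result as usual: 0.602 × 500 × 180 gives a mean M of about 54,000 receptors per cell. On the natural log scale, the variance is σ² = ln(1 + 0.25²), about 0.061, so σ is about 0.246. The location is μ = ln(M) − σ²/2, about 10.87. Sample once per model cell, and check that the average returns M and that the upper tail resembles your scaled image intensities.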